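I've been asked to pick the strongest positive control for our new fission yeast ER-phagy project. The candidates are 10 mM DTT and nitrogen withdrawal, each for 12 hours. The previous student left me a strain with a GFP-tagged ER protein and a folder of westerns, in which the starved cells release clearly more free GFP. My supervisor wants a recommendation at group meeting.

I can't choose from these westerns. Freeing GFP takes vacuolar proteolysis, which DTT can inhibit, so the true order could be the opposite. I need a measure that involves no digestion. I'll repeat both treatments, plus an untreated control, in fusion-defective fsc1Δ cells. By electron microscopy, I'll count autophagosomes enclosing a membrane ring in more than 50 cells per condition. My recommendation will rest on double rings per cell, backed by imaging of vacuolar GFP in the original strain. Evidence for a reversal is thin, so I won't presume that DTT wins.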